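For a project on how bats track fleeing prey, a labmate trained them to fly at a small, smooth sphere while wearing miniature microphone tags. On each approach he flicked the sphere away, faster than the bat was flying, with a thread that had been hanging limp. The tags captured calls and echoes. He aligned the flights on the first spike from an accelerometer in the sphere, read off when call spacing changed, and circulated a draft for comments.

The flights need realigning. That spike marks the thread snapping straight and spinning the sphere, and a spun sphere sounds much the same to a bat. The wait before it retreats may rival the reaction time itself. Build an echogram from each tag, converting echo delays to distance with the speed of sound in air. Put zero at the bottom of the V, where the gap begins to widen, and keep acceleration as the measure of flick strength. The offset for a thread in air is uncertain, so measure it and check that the echoes change little during it.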